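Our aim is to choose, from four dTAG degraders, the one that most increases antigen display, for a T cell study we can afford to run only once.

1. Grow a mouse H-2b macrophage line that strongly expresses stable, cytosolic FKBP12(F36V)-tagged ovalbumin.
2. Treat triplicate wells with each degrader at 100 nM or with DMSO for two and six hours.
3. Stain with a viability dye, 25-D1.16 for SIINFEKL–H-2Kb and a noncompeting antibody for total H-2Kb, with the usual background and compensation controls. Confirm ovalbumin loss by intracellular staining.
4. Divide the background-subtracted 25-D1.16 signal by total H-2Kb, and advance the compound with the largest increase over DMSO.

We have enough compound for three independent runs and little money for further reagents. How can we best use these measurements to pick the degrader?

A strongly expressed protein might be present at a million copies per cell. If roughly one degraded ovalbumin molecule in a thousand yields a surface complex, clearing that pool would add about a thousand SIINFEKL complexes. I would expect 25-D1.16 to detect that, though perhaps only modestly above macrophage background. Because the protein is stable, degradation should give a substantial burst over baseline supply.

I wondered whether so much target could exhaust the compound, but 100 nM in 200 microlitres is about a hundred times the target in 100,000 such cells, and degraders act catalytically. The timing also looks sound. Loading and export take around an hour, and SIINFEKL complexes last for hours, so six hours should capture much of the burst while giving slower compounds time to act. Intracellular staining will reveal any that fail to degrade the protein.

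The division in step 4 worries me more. It assumes that total H-2Kb is independent of the peptide being released, but is it? Class I molecules are exported efficiently and stay stable only when well loaded. My estimate of the yield is very rough, and rapidly destroying an abundant protein with such a strong epitope could load many molecules that would otherwise never reach the surface. There is a real risk that the most effective degrader raises the denominator most.

Suppose one compound triples specific display and raises the total by half, while another raises display 2.2-fold and leaves the total alone. The ratio scores them 2.0 and 2.2, choosing the one that gives T cells fewer complexes to recognise.

I would run the three experiments as planned and advance the compound with the largest average increase over matched DMSO in background-subtracted 25-D1.16 fluorescence at six hours, without dividing. I would report total H-2Kb alongside and would not count a rise against a compound. If an H-2Db antibody can be borrowed, unchanged staining of that allotype, which does not present SIINFEKL, would argue against general upregulation.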